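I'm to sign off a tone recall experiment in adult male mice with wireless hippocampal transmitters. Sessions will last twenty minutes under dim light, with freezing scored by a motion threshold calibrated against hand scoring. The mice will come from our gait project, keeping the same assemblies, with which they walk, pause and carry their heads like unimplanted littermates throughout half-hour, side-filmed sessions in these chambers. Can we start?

I'd be inferring fear from immobility in an animal carrying a load, and a load might bring immobility of its own. With some wireless devices, mice lean the hardware on the floor or wall, probably to take the weight off. Rest and freezing then look alike, and my hand scores would be as doubtful as the software's.

That ambiguity depends on the device changing how the mouse holds itself or moves. These mice have normal head carriage and activity with the very same hardware, in the same chambers, for longer than my session lasts. That is also judged from the side, where leaning would show.

Ordinary video scoring is appropriate, then. I'll hand-score the calibration clips, set the threshold and run the experiment as planned.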